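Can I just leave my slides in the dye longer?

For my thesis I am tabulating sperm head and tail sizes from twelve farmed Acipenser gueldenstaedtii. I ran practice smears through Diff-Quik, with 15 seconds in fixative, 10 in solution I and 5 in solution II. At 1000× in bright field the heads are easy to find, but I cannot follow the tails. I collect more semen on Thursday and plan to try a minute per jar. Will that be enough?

A minute will buy you faint tails and badly swollen heads. Your present schedule already swells heads in this species, despite the fixative, so keep those practice measurements out of your table. Dropping to five seconds per jar avoids the swelling but leaves almost no tail to trace. Eosin on its own is no escape either.

On Thursday, switch to Spermac. Fresh smears go into its fixative for 5 minutes and then dry in air at 37 °C for 15 minutes. Next come solutions A, B and C, for 1 minute each, with a rinse under the tap after every one. Let them dry and measure around 30 cells from each fish, logging any with a reacted acrosome's filament separately.

You should get both structures at about the sizes electron microscopy gives: roughly 8 by 1.5 µm for the head including the acrosome, and just over 50 µm for the tail including the midpiece. The recipe has not been widely validated, so look for plump heads or missing tail tips before committing all twelve samples.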